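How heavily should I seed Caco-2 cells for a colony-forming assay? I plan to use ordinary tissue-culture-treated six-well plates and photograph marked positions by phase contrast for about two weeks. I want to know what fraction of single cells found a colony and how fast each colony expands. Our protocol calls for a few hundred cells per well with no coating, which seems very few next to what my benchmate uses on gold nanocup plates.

Your protocol is right for what you are measuring. Light seeding becomes a problem when Caco-2 attachment is read through the plasmonic signal of a nanocup plate. There, 5,000–10,000 cells per well of a 96-well plate give sparse signals, and bare gold gives weaker attachment and signal than polyethyleneimine. Your benchmate would do well to start with 20,000 cells on a 100 µg/mL coat of that polymer, checking it against bare gold because labs get differing results.

You, however, need to trace every colony back to one cell, using an ordinary microscope. There is no sensor signal to strengthen, and crowding would merge the colonies and ruin both of your measurements.

Make a good single-cell suspension, count it, and spread a few hundred cells evenly in each well. Once they have attached, mark positions holding isolated cells and photograph those on a fixed schedule. Divide the final colony count by the number of cells seeded, and plot each tracked colony's area against time. Go ahead with the light seeding on your usual plastic.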